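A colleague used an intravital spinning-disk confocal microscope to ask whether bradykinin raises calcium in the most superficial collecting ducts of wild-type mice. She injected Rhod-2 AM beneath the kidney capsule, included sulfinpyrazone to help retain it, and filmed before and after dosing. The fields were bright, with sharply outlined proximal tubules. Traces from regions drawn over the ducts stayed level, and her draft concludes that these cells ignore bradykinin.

The conclusion is premature, because the ducts probably contained almost no indicator. Subcapsular dye labels proximal tubules and largely misses collecting ducts, whichever microscope collects the light. Sulfinpyrazone does not remedy this, which suggests poor access. The evidence is qualitative, so she should compare her duct cytoplasm with ducts in an uninjected area.

For the repeat, she should use micropuncture. Starting with about 100–200 µM Rhod-2 AM, diluted from DMSO into saline, she can infuse slowly through a sharp pipette into a surface distal tubule or the neighbouring interstitium at several sites. After about 30 minutes, she should accept only undamaged ducts with continuing flow and diffuse cytoplasmic staining clearly above the uninjected level.

Some of those cells may then flash to roughly three times their resting brightness without any bradykinin. She therefore needs equally long recordings before and after dosing, at about 1 Hz, and should compare changes in mean F/F₀ and peak frequency with vehicle-treated mice. A cell counts as unresponsive only if it subsequently answers a positive control such as local ATP.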